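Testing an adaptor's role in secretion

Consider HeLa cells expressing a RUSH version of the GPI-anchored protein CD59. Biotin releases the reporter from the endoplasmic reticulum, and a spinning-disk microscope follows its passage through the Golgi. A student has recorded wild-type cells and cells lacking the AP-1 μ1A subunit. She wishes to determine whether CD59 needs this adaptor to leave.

An emptying Golgi is not necessarily a sorting Golgi. Without AP-1, cargo can depart in apparently unsorted tubules that depend on microtubules, and the decay curve may look entirely normal.

The informative experiment has four groups: each genotype with and without nocodazole. The drug is given at 10 µM for four hours before biotin and kept present. Stacks should scatter, and wild-type cells should still export. The student images for two hours, masks every stack, and checks arrival separately. She then fits the decline to A·exp(−t/τ) + C and divides knockout τ by wild-type τ within each treatment. A reproducibly larger ratio in nocodazole points to a bypass.

She also examines carriers in untreated cells, releasing VSVG alongside CD59. Excess tubules containing both suggest failed sorting, though this signature has been examined in few cells and needs her own confirmation.

A delay under nocodazole demonstrates a role in microtubule-independent export. It does not measure how much traffic AP-1 normally handles.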